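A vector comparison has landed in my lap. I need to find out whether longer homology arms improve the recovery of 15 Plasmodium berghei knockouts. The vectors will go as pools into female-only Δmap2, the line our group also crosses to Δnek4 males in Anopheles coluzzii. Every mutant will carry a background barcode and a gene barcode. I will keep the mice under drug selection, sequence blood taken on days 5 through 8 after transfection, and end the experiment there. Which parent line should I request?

Most people would take the Δmap2 stock and compare gene barcode counts between the pools. Is there anything against that? The line does cause trouble after crossing to Δnek4 in Anopheles coluzzii, where its barcode sinks below the expected half of reads and becomes erratic in oocysts and gland sporozoites. For that job I would want Δhap2.

My last sample, though, is day 8 blood, and both backgrounds stay near 50% in blood over my sampling window. Nothing I measure passes through a mosquito. I'll request Δmap2 and compare the vectors as planned.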